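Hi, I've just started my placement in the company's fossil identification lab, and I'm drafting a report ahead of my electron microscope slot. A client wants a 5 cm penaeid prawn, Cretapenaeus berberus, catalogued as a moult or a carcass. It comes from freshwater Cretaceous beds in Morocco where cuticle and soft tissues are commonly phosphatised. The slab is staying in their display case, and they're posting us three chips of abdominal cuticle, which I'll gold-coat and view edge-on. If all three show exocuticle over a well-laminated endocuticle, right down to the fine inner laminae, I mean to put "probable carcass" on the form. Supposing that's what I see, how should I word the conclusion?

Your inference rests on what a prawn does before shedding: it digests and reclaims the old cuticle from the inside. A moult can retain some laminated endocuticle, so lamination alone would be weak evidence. Does insisting on the finest inner laminae rescue the test? Only if this prawn reliably loses them before shedding, and that expectation is borrowed from lobsters with far heavier shells. Digestion from the inside makes it sound plausible and gives no warning of the exception. It takes experimental evidence, comparing cuticle from specimens already classified by other means, to know that Cretapenaeus moults can preserve those laminae just as carcasses do. That knowledge rests on few specimens, and the cause remains open. Nevertheless, your three chips could look exactly as you describe and come from a shed skin.

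The useful evidence is still in the display case. Since these beds commonly phosphatise soft tissue, a carcass should usually contain muscle, whereas a well-exposed empty body lacking its carapace suggests moulting.

I would word it: "Indeterminate as to moult or carcass. The abdominal chips preserve exocuticle and finely laminated endocuticle, a structure compatible with either. Examining the whole specimen under visible and ultraviolet light for muscle and selective carapace loss may allow an assignment."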